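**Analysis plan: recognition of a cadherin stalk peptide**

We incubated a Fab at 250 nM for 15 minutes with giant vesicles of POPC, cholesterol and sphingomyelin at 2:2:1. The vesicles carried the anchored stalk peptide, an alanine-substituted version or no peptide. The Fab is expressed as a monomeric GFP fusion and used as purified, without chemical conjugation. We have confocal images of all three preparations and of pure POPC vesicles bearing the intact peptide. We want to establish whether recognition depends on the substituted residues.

Proteins carrying membrane-seeking groups, such as attached aromatic compounds, can bind bare cholesterol-rich vesicles without any epitope, even when they leave antigen-negative cells unstained. Such reagents may need vesicles coated with PEG-lipid in place of the glycocalyx. Our Fab has no such group, and its label is a soluble protein. We will therefore analyze the existing images in the standard way.

1. **Select vesicles.** Use the lipid dye channel to choose at least 20 intact, apparently unilamellar vesicles per condition. Keep the GFP channel hidden during selection so that brightness cannot influence the choice.

2. **Check the images.** Confirm that laser power and detector settings match across conditions and that the GFP signal is not saturated.

3. **Measure binding.** At each vesicle's equator, divide the mean GFP intensity on the membrane by the mean intensity in the nearby solution. A ratio of 1 indicates no detectable binding.

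4. **Summarize each condition.** Plot every vesicle and report the median and spread for each preparation. Treat independent preparations as the replicates for any statistical comparison.

5. **Compare the peptides.** Signal with the intact peptide, alongside ratios near 1 for mutant and peptide-free vesicles, will indicate that recognition requires one or more of the substituted residues. An intermediate mutant signal will suggest a partial contribution, provided that both peptides were incorporated similarly.

6. **Consult the positive control.** If the Fab binds peptide in POPC but not in the three-lipid mixture, we will consider restricted epitope access in the thicker, stiffer membrane. The mutant comparison would then need repeating in POPC. If neither binds, we will check Fab activity and peptide incorporation.

We will report the outcome as relative binding at 250 nM, because one concentration does not establish an affinity.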